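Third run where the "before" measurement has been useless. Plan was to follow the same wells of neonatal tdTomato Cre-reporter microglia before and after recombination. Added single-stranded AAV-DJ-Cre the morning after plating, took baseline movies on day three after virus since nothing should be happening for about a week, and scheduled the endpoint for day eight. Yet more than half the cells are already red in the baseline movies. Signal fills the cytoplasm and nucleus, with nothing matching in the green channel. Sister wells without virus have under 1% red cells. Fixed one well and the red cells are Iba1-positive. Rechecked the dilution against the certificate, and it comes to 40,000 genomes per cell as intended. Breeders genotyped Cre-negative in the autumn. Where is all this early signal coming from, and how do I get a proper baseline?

The early signal is almost certainly real recombination by your AAV-Cre. AAV-DJ can readily transduce cultured neonatal microglia, and at about your dose even single-stranded vectors can express within one to two days. A little Cre is enough to remove the stop cassette permanently, after which the reporter's own promoter drives tdTomato. Many red cells by day three is therefore reasonable. Your virus-free wells rule out meaningful leak or inherited Cre, and the cell-filling signal with no green counterpart argues against autofluorescence.

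Take the baseline before adding virus. Let the cells settle for 24 to 48 hours, film them, and add AAV immediately afterward. They won't be red yet, so use phase contrast or DIC for measurements at both time points, with tdTomato only identifying recombined cells. If you need fluorescent outlines, use the same green or far-red live dye at both sessions, after checking that it leaves their behavior unchanged.

Speed and efficiency vary between labs, so on the next run, image a spare well at 12, 24, 48 and 72 hours, then daily, to find the onset and plateau. Recombination precedes visible fluorescence, so a cell that is still dark after virus isn't a safe baseline. Day eight remains a reasonable endpoint if the cells stay healthy, though you may be able to finish sooner. If you are also deleting a floxed gene, confirm protein loss separately.

Microglia change with time in culture and can respond to the vector, so film untreated wells and wells given a dose-matched AAV-DJ without Cre on the same schedule. Save stage positions to revisit the same fields.

If the baseline must fall at the current culture age, simply delay the virus until after those movies and shift the endpoint. If it must follow transduction, use CreERT2 and add 0.5 to 1 µM 4-hydroxytamoxifen after filming, checking for uninduced leak first. Lowering the virus dose would mainly give you fewer recombined cells.

Keep your three existing runs, since they may still serve as early versus late comparisons after Cre delivery.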